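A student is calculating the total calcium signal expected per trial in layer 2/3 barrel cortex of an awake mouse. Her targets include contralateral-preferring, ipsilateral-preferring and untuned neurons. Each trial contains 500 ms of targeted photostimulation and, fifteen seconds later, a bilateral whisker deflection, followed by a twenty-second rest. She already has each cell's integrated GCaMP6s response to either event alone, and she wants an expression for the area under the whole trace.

Start by checking whether the inputs overlap. When they coincide, touch-evoked inhibition leaves untuned and oppositely tuned targets below their sum, while well-driven targets remain roughly additive. Here fifteen seconds separate them, so the light response has ended before touch recruits any inhibition.

The baseline-subtracted trace is consequently two separate transients, f(t) = p(t) + s(t − 15), where p and s are the light and whisker responses. Integrating gives total area = light area + whisker area. She can apply this ordinary sum to every cell, whatever its tuning.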